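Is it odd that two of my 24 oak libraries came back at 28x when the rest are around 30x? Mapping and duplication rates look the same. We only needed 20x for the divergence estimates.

No, that's normal. A gap of about 7% is well within the variation you get from quantifying and pooling libraries, and matching mapping and duplication rates suggest those two simply received slightly fewer reads. Both are comfortably above your 20x target, so keep all 24 and go ahead with the divergence estimates, with no need to top up or downsample.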